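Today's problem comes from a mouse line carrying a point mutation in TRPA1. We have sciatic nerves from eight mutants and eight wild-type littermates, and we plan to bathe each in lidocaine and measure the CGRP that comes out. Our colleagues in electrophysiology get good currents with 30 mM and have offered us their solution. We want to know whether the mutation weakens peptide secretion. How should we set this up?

Decline the offer and make up 10 mM, because that choice decides whether you can see a defect. At 10 mM, release depends on TRPA1 and TRPV1 so heavily that losing either removes over 90% of it.

Now, what happens at 30 mM? Your normal nerves actually secrete less. Meanwhile, a route that needs neither channel opens, fed partly by internal calcium stores, so defective nerves secrete more. The groups meet, and you could call a dead channel healthy.

So dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL in carbogen-gassed synthetic interstitial fluid with 1.5 mM calcium, and check for pH 7.4. Working at 32°C, wash each nerve for half an hour. Then give it five minutes each in buffer, buffer, lidocaine and buffer, once only. Measure CGRP by ELISA, subtract fraction two from fraction three, and compare genotypes by Mann–Whitney test.

A partly working channel should give a smaller drop than a dead one. And remember that nobody should call 10 mM the optimum, since the evidence covers just two concentrations.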